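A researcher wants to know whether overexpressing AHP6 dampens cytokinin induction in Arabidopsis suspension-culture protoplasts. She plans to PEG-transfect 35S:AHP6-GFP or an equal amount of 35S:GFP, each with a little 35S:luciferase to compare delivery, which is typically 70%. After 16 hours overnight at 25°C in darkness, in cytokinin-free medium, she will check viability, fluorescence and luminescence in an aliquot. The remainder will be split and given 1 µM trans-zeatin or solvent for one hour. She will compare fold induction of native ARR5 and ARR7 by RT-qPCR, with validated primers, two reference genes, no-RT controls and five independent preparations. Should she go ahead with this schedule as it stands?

The first question is whether native transcripts can report on a transient transfection. A cotransfected reporter is read only from cells that took up DNA, whereas ARR5 and ARR7 RNA comes from every living cell. At 70% delivery, the untransfected remainder responds normally, so complete inhibition would leave about 30% of the control response, and halving it in transfected cells would leave about 65%. The latter is roughly 0.6 of a PCR cycle, which five paired preparations have a reasonable chance of resolving. Dilution will understate the effect, but should not conceal a substantial one.

The second is whether the cells will still respond after the night. Sixteen dark hours might raise concerns about starvation in leaf protoplasts, but suspension cells generally live on supplied sugar and are often grown in darkness. The cytokinin-free interval should also lower basal ARR expression, which helps. Viability is checked before treatment, and induction in the GFP control will directly show whether the pathway remains competent.

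The third is whether AHP6 will be present when needed. It lacks the phosphoaccepting histidine and interferes with the relay as a protein, so it must accumulate before the hormone arrives. Overnight expression from 35S allows that, and the fluorescence check examines the fusion at the relevant moment. Its movement between cells in intact tissue is irrelevant here, because protoplasts have no plasmodesmal connections.

The last is whether the stimulus could hide inhibition. One micromolar trans-zeatin is a strong dose, but AHP6 acts downstream of hormone binding, so extra ligand does not simply compete it away. ARR5 and ARR7 are primary response genes, and one hour captures strong induction before prolonged feedback complicates it. Splitting each transfection between hormone and solvent also gives both halves the same delivery.

None of these considerations calls for a different schedule or another control. She should go ahead as planned, with good confidence that any substantial dampening by AHP6 will show up in her comparison.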